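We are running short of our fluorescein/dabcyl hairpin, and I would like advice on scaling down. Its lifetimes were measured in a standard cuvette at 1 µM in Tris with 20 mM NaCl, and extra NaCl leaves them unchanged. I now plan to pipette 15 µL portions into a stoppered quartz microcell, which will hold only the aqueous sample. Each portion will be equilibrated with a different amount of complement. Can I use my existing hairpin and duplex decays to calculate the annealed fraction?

Yes, and you can stay with your present buffer. Scaling down calls for extra salt when the sample becomes droplets in perfluorodecalin/perfluorooctanol. There, low salt can alter a hairpin's decay despite its indifference to salt in bulk, and one would start at 150 mM NaCl. Your microcell contains only aqueous solution, so it has no oil interface and is simply a smaller cuvette.

1. Align the beam so that it passes through liquid and clears the meniscus. Collect a buffer blank and an instrument response in this geometry.

2. Run the hairpin alone and the fully annealed duplex once, as you would after any change of cell.

3. Let each titration mixture reach equilibrium at the temperature used for your references, then record its decay.

4. Normalise each reference so that its amplitudes sum to one. Holding both fixed, fit F = (1−α)F_hairpin + αF_duplex, convolved with the instrument response.

5. Inspect the residuals and plot α, the annealed fraction, against complement concentration. You can interpret that curve as an ordinary titration at 20 mM NaCl.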